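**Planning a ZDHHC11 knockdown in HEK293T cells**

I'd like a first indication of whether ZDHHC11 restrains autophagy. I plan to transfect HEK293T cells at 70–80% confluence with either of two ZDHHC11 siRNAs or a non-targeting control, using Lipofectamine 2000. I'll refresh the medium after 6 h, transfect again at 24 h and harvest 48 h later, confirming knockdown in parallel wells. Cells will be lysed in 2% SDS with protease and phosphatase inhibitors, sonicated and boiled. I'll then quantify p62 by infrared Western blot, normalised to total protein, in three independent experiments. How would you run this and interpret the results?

My first thought is that p62 reflects synthesis as well as degradation, so I could mistake reduced transcription for increased autophagy. Halving p62 that way would take roughly a halving of its production. An effect that large is possible, but I have no strong reason to expect it from both siRNAs, and I can measure SQSTM1 mRNA in the wells already set aside for confirming knockdown. It limits my claim without undermining a first look.

Could p62 simply disappear into an insoluble pellet? With 2% SDS, sonication and boiling, I should recover aggregated p62 too, so I can dismiss that. I also expect crowded cultures by 72 hours, which could shift basal autophagy. The control shares that exposure, so it should matter little unless knockdown noticeably changes growth.

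I would run this as planned, keeping the medium fresh, checking for similar density at harvest and loading within the linear range. If both siRNAs deplete ZDHHC11 and lower p62 relative to total protein, I would read that as a first indication that ZDHHC11 restrains autophagy. A change with only one, despite similar knockdown, suggests an off-target effect, while unchanged or higher p62 gives no support. Before claiming increased flux, I would compare LC3-II and p62 with and without 2–4 hours of bafilomycin A1.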